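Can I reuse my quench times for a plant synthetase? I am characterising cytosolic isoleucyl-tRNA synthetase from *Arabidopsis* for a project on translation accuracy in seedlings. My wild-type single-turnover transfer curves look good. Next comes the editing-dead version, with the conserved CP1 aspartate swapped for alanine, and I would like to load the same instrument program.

Allow for transfer being up to about fivefold slower. That swap can slow synthesis despite its distance from the synthetic site, and unchanged transfer in *E. coli* does not reliably carry over. Evidence across species is limited, so check yours first.

Mix the preformed enzyme-adenylate complex with limiting labelled tRNA. Quench at three wild-type half-lives (t) and at forty. Divide early by late product, after background subtraction, to get f, then calculate k = −ln(1 − f)/t. Spread your new times from a quarter to four mutant half-lives (0.693/k), keeping the late endpoint.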